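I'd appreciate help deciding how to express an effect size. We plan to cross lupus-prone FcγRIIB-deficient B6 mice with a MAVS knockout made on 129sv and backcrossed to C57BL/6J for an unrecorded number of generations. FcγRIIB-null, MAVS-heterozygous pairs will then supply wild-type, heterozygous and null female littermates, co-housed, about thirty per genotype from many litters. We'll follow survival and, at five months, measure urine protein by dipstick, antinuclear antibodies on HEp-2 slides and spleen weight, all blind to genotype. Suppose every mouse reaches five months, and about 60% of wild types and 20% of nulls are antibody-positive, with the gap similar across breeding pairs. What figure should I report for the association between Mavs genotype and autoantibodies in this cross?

The choice of measure is simplified by every mouse reaching five months, since you can compare proportions directly without survivor bias. What needs thought is whether anything inherited from the 129 strain distorts that comparison.

One possibility is that the knockout line carries low TLR7 expression, which would itself suppress autoantibodies. However, Tlr7 is on the X chromosome and Mavs is on chromosome 2. In your heterozygous intercross, a variant at Tlr7, or any other unlinked modifier, is inherited independently of Mavs genotype. It would need to be heavily concentrated in the nulls by chance to produce a 40-point gap, which is implausible across many litters with a similar gap among breeding pairs. If MAVS loss itself lowers TLR7 through reduced interferon signalling, that is part of the effect you are measuring.

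The 129 DNA flanking the targeted allele is different, because it does travel with the knockout, and the unrecorded backcrossing leaves its extent unknown. A modifier there could contribute, which would matter if you claimed that MAVS loss alone causes the protection. It does not alter the association with genotype in this cross, which is what you are reporting.

I would report a prevalence ratio of about 0.33 for nulls versus wild types, alongside the absolute difference of 40 percentage points and the raw counts. With 6 of 30 versus 18 of 30, rough 95% confidence intervals are 0.15 to 0.72 for the ratio and 17 to 63 points for the reduction, before allowing for litter. The odds ratio, about 0.17, is easily misread as a sixfold drop with an outcome this common. Give the heterozygotes separately, and describe the result as null females being about one third as likely as their wild-type littermates to be antinuclear antibody-positive at five months.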